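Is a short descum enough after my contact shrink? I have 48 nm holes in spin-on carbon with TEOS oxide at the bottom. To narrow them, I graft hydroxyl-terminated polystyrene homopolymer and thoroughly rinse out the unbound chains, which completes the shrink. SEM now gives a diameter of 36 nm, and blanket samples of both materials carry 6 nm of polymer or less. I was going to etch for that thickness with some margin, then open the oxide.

Your smaller diameter comes from a single grafted layer lining each hole, so a short descum is enough. Thick buried plugs arise when PS-b-PMMA assembles between PS-wetting walls over a PMMA-wetting floor. There, PMMA coats the floor and its attached PS piles up tens of nanometers deep. You used only rinsed homopolymer, so there are no blocks to build that structure. Run directional oxygen plasma for 6 nm divided by your in-hole rate, add your usual overetch, then etch the oxide and check the final diameter.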